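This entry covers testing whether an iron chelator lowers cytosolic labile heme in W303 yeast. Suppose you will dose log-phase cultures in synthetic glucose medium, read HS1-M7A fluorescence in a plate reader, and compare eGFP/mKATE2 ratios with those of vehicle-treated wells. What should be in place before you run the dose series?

Check that M7A has room to fall. Its usual 20-60% occupancy reflects defective HAP1 in S288C. With functional Hap1, as in W303, it is often almost empty without heme deficiency, although it sometimes reaches 40%.

On two days, measure both M7A and HS1 against heme-depleted and hemin-saturated references, calculating occupancy as (R − R_empty)/(R_full − R_empty) from the ratios. Keep M7A if it clears both limits beyond replicate noise. If it is at its floor and HS1 is well loaded, try HS1. That advantage is only inferred, so confirm a response to partial succinylacetone depletion before dosing with chelator.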